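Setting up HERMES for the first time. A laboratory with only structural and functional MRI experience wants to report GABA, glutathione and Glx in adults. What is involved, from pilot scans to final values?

Plan on HERMES for GABA and glutathione, plus a short PRESS scan for Glx, since HERMES Glx may not rank people the same way, even after rescaling. Allow about 20 minutes per region, and ask your vendor about the sequence early, since it usually needs a research agreement.

- Start with a 3 cm cubic voxel at 3 T, clear of scalp and sinuses. Use TE 80 ms, TR 2 s and 320 transients, with 20 ms editing pulses at 1.9 and 4.56 ppm.
- Add PRESS in the same voxel at TE 30 ms with 64 to 96 transients, unsuppressed water references for both sequences, and a T1 image.
- Confirm editing in a phantom, then scan five to ten volunteers twice. Aim for water linewidths below about 10 Hz and repeatability around 10 to 15% for GABA, expecting glutathione to be somewhat worse.
- Export individual transients (TWIX, P-files or Philips data/list), as averaged data can't be realigned.
- Process in Osprey with matched basis sets, or use Gannet for the edited data. Inspect for lipid contamination and subtraction artefacts, and fix exclusion rules beforehand.
- Report tissue-corrected, water-referenced values alongside creatine ratios, following the MRSinMRS checklist. Label GABA as GABA+, because it includes macromolecules.
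- Treat any HERMES Glx as exploratory and favour the GABA difference spectrum, as Glx from the sum tends to scatter more and can depend on linewidth. This doesn't hold for every setup, so check both against PRESS in your own data.

Run spectroscopy before fMRI or diffusion, since gradient heating causes drift that spoils editing. If glutathione proves unreliable, separate MEGA-PRESS scans are easier to troubleshoot but roughly double the editing time.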